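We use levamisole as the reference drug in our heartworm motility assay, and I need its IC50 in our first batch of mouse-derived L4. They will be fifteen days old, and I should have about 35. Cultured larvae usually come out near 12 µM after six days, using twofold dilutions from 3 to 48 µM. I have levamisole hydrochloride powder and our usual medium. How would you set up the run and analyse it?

Rushing ahead with those dilutions could make good levamisole look inactive. Your 12 µM describes larvae that remain mobile in culture but fail to develop properly. Those from mice may be unaffected even at 100 µM.

Aim two to three logs above your current value. Assign five larvae apiece to vehicle, 12, 120, 400, 1,200, 2,400 and 3,600 µM. Confirm beforehand that the upper doses stay dissolved in complete medium and do not alter its pH, and lower the ceiling if necessary. The control should receive the largest vehicle volume used.

Little is known about where levamisole's curve lies in these larvae, so treat this range as a search, and be aware that millimolar effects may be nonspecific. Run your usual series on age-matched cultured larvae to verify the stock, and compare the two groups' lengths and moults.

If day-six responses span 50%, fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), using nominal concentration C. Without a high-dose plateau, the estimate is approximate. If responses stay under half, report "IC50 greater than" your highest usable concentration.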